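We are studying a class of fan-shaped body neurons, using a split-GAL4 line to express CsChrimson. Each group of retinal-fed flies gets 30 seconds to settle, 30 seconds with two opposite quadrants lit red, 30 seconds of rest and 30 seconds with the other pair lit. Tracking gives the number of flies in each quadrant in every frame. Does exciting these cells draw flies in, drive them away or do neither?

The customary test compares PI = (lit − dark) / total with zero, which credits the neurons with any response to light itself.

Suppose position contributes p, baseline light preference L and activation A. Over the last five seconds of the first lit period, the expected PI is A + L + p. After the swap it is A + L − p. Averaging gives each group A + L, and extra trials never remove L. If A = −L, aversive neurons score exactly zero.

Isolating A requires flies that share L but lack the targeted activation. Cross both empty hemidrivers to the same effector stock, and interleave those groups with matched rearing, retinal and illumination. Such controls can be attracted to red light while conventional empty GAL4 controls are not. Evidence is too limited to supply a general value, so L must be measured locally.

Subtraction estimates A as ΔPI = experimental mean − control mean, with standard error √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation s and number of independent groups n. A reliably negative ΔPI indicates relative avoidance, and a reliably positive one indicates relative approach. Concluding "neither" requires a confidence interval within a preset margin.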